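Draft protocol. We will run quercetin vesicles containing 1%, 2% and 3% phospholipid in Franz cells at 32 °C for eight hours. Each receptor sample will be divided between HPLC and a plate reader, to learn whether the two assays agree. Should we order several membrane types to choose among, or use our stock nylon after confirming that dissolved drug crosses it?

Comments. A dilute compound will meet a supposedly inert solid, which can quietly collect it. Ordinary glass vials, for instance, can keep most of a few micrograms of radiolabelled peptide. Nylon retains quercetin and can slow lipid-rich formulations most, probably by holding vesicles, so ranking formulations would require comparing rate, lag and retention across membranes.

Your comparison, however, is between two readings of one liquid, divided after it leaves the cell. Whatever the nylon withholds is missing equally from both. Use the stock membrane.

1. Presoak the nylon and confirm that dissolved drug crosses.
2. Mix and divide each sample, covering early and late times.
3. Plot each pair's difference against its mean.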